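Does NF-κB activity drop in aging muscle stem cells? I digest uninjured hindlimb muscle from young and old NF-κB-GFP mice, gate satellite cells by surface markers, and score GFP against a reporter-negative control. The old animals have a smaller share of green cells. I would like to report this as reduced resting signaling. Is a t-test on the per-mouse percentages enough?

A t-test can show that the percentages differ, but a claim about signaling needs endogenous measurements. Measure phospho-p65 and NF-κB target transcripts such as Il6 in fresh cells, keeping digestion identical between ages. Report a decline only if these fall too.

The green share can shrink while signaling grows. Weak, persistent activity may never produce detectable GFP, and strongly activated stem cells may differentiate out of your gate. When positives are rare, a rough model is:

Positive fraction ≈ detectable activation rate / (GFP loss rate + excess exit rate of activated cells).

Doubling the denominator halves the fraction with activation unchanged.

Before interpreting GFP, culture paired aliquots from each age with and without an activator such as TNF. Poor induction suggests silencing or impaired signaling. Then sort GFP+ and GFP− satellite cells at both ages and compare their self-renewal. Higher endogenous activity, intact induction and a greater GFP+ disadvantage in old mice would support loss of activated cells.

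This reasoning comes from limited evidence in blood stem cells and may not hold in muscle. Establishing exit would take fate tracing.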